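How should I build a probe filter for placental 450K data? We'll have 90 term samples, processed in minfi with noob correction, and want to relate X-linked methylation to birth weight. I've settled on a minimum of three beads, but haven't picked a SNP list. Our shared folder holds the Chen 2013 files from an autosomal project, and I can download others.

**Best answer:** Reusing those files would carry a resource from one part of the genome into another. Wherever an exclusion list lacks coverage, it removes nothing and raises no error, so unchecked data come out looking clean.

That would happen to your whole chromosome. Chen's cross-reactive file includes X and Y, but the polymorphic file has neither, probably owing to its older variant reference. You could report a variant's effect on probe signal as methylation associated with birth weight.

Sex-chromosome coverage varies between lists, so choose by counting, whatever a list's overall size. Match each candidate to the manifest, tally by chromosome, and treat zero X entries as missing coverage. Use a recent annotation that passes, expecting about 150–180 X probes at minor allele frequencies above 1%, and report its version, threshold and actual removals.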